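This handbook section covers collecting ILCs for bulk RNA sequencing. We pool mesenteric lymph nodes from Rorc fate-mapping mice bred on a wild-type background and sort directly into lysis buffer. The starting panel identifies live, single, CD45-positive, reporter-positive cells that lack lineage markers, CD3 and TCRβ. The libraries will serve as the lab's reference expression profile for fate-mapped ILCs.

Exclude CD5-positive cells before collecting anything as ILCs.

1. Give CD5 a separate channel. Reporter-positive T cells can lose surface CD3 and TCRβ while retaining CD5, and may fill roughly 40–80% of the starting gate.
2. Position the cutoff with a fluorescence-minus-one control and the sample's T cells, so that both sides have a reference.
3. Collect only CD5-negative cells, because T cell RNA cannot be sorted out after lysis.
4. Save the CD5 plot and record the fraction removed, because that range comes from limited data on other tissues.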